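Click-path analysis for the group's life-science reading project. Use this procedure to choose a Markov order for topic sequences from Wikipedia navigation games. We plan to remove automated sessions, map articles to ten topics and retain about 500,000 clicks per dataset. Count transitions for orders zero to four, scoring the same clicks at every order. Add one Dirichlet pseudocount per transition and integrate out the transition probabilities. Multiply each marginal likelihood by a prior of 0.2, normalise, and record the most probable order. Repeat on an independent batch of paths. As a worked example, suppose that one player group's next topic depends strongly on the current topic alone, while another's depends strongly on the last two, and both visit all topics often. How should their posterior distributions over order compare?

The marginal likelihood averages fit over all possible transition probabilities, so a model pays for parameters it doesn't need. Equal priors on order might seem to invite overfitting, but this built-in penalty grows steeply as free parameters rise from 90 at order one to 900 at order two and 9,000 at order three. With 500,000 clicks and all topics well visited, strong real dependence easily repays that cost, whereas fitting noise does not.

The first group's posterior should therefore sit almost entirely on order one, and the second group's almost entirely on order two. Orders zero, three and four should receive negligible probability, and the independent batches should agree.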